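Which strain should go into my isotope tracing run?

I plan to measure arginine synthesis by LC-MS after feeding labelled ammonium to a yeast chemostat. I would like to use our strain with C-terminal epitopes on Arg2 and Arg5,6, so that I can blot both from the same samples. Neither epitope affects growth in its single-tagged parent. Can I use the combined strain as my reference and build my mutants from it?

Use untagged cells for flux and single-tagged cells for blots until the combination passes a growth test. Together, these otherwise harmless tags can make yeast require arginine. Cleavage should separate the Arg5,6 tag from the kinase that Arg2 binds, yet the pair can still fail, so interaction maps cannot establish safety.

Compare washed serial dilutions of untagged, single-tagged and combined strains on minimal agar with and without 1 mM arginine. Reject the combination if it alone needs the supplement. Repeat this for every mutant, because genotype can change which tag pair fails.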